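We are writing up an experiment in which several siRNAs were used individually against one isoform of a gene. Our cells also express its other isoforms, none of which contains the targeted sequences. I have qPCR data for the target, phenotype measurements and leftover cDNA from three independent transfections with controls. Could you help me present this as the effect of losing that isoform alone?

A quick write-up would place the other isoforms at 100% without evidence. They often shift reproducibly, up with some siRNAs and down with others, though usually less than the target. Existing evidence is too narrow to predict yours.

Use the leftover cDNA to measure every isoform for every siRNA. Calculate 2^(−ΔΔCt), and present target levels, sibling levels and their ratios. Where the target falls furthest, describe a skewed isoform ratio. Where all fall similarly, describe whole-gene knockdown. Then check whether the phenotype holds whichever way the siblings move.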